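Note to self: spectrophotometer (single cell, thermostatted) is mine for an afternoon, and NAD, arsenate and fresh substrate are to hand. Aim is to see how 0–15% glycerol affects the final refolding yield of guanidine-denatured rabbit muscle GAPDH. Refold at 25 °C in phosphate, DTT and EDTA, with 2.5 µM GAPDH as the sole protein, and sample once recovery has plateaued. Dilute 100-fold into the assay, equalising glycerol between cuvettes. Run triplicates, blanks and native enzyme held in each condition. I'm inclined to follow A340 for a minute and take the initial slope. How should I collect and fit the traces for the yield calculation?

A hundredfold dilution leaves 25 nM GAPDH in the cuvette, about 0.9 µg/mL if you mean subunits and 3.6 µg/mL if you mean tetramers. Taking roughly 100 units per milligram for healthy enzyme, the native control would climb at about 0.6 or 2.2 absorbance units per minute. That is fast for hand mixing. In the ten seconds before you have a usable trace, it could already have made 15 to 60 µM NADH.

Arsenate makes the reaction effectively irreversible, so equilibrium is not the worry. However, it does nothing about NADH inhibition or substrate depletion, and either can bend the trace early. The native control would bend more than a partly refolded sample, so you would underestimate the denominator and inflate the yield. Since that bias varies with recovery, it could distort the glycerol dependence, and triplicates would simply reproduce it.

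Fitting a curve back to the moment of mixing is possible, but the answer would lean on the part you never observed. Slowing the reaction is easier. An intermediate dilution could let the tetramer dissociate while it waits, so a smaller aliquot added directly is preferable. Your matched cuvette glycerol already covers its effect on the assay, and the native incubations cover its effect on stability.

Start with 3 µL of native enzyme in 3 mL of complete, prewarmed assay mixture, which should give roughly 0.06 to 0.2 absorbance units per minute. Record every second for a minute. On that first trace, compare the slopes of the two halves. If they agree within about five percent, carry on; otherwise, halve the enzyme and repeat. Use larger aliquots of weakly recovered samples to reach similar rates, still equalising glycerol. These short runs should fit comfortably into your afternoon.

Fit a straight line with a free intercept over the same early window, subtract the blank slope, and divide by the enzyme concentration in the cuvette. The yield is that normalised rate over the corresponding native rate at the same glycerol concentration.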